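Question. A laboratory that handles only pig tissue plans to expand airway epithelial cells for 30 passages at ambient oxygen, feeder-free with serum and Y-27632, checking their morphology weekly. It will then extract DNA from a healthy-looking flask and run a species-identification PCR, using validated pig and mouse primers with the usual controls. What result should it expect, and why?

Model answer. The familiar worry is mouse DNA from feeder cells, but this culture uses none.

A subtler issue is that the flask is chosen by eye. Appearance overstates quality when cells must go on to do something more demanding than grow. Pig airway cells expanded this long at ambient oxygen look just like those kept at 2%, yet their air-liquid interface cultures and organoids almost always collapse.

These cells may well have that hidden defect. To mislead, however, it must affect the property being reported, and a pig cell that cannot build an epithelium still contains pig DNA. The laboratory should expect a pig product and no mouse product. It can run the PCR as planned, with no change of incubator, and report the culture as porcine.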